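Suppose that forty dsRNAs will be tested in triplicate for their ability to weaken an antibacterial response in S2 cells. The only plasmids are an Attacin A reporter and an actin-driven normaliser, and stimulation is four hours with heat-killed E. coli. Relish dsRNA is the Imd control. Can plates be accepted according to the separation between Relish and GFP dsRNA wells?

One knockdown here represents one pathway, which invites error if it also damages something assumed to survive. A proofreading mutation in a transfer RNA charging enzyme, for instance, can unexpectedly slow charging too. Likewise, Spätzle-induced Drosomycin activity can need Relish alongside Dorsal without upstream Imd components. Findings are inconsistent, so that Toll assay needs local checking with upstream knockdowns.

This plan, though, contains no Toll readout that must survive. It measures a standard Imd response, and Relish knockdown is meant to abolish it.

The usual analysis is sound. Divide reporter by normaliser, and express each ratio as a percentage of the induced GFP value. Accept plates whose Relish wells fall clearly below the GFP wells relative to replicate scatter, then rank the candidates.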